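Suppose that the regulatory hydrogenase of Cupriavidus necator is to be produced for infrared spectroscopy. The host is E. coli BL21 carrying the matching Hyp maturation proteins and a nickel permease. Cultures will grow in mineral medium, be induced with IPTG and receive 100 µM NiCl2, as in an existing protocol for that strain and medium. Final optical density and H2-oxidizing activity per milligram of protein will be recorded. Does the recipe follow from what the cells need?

Most people would start with the protocol's 100 µM, and here the reasoning supports them.

Each enzyme molecule works only once nickel has been inserted. Specific activity therefore reflects how much mature enzyme there is per milligram, while optical density reflects biomass. Together they set the yield:

Units per litre = units per milligram × milligrams of protein per litre.

It follows that added nickel pays as long as it raises the first factor without reducing the second.

A copied dose can fail this test with the C. necator soluble hydrogenase in M9 autoinduction. There, 1 µM suffices, and 25–100 µM adds nothing or lowers activity.

This culture, however, makes the regulatory enzyme under IPTG induction in mineral medium. Its activity rises up to 100 µM even with a permease, and growth suffers only from 500 µM. The first factor gains with no sacrifice of biomass.

That pattern has little replication and no comparison with 1 µM, and nickel responses vary between labs, so check your planned activity and density readings as they arrive. Go ahead with 100 µM.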